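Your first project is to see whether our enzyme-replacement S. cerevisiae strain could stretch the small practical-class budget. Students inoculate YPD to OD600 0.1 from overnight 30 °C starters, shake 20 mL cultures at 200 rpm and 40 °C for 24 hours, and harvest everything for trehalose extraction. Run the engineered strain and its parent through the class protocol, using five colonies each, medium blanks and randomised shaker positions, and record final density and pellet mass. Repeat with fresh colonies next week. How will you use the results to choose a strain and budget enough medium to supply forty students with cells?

What the class needs is enough trehalose per flask, so I have to ask whether more cells would mean more of it. At 40 °C, yeast is near its upper growth limit, and a difference between strains could reflect heat tolerance. But each flask of standard YPD holds only 0.4 g of glucose. If both strains finish that well before 24 hours, a faster grower could end with the same pellet. That would mislead me about growth rate, but students also harvest at 24 hours, so a tie would be a fair result for budgeting.

The larger risk is that trehalose per cell differs. Heat promotes its accumulation, and stores also change as glucose runs out and starvation continues. A strain that is less stressed, or exhausts its sugar at a different time, could give a heavier pellet containing less trehalose. I cannot predict the direction, and neither density nor mass would reveal it.

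Evaporation troubles me less, since it would inflate density without similarly inflating the whole pellet. Randomised positions cover uneven heating, and five colonies in each of two weeks should expose any difference large enough to save money. That saving will be modest anyway, because forty cultures take only 800 mL, and a higher yield saves nothing unless volumes shrink or students share.

I will run the comparison as written, then put the weighed pellets through the class extraction and assay their trehalose. I will choose the engineered strain only if, in both weeks, even its poorest flask supplies two students while the parent's does not. Sharing flasks would preserve the tested aeration and bring the budget to about 600 mL, including starters, blanks and spares. Otherwise, I will keep the parent and prepare one litre of YPD.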